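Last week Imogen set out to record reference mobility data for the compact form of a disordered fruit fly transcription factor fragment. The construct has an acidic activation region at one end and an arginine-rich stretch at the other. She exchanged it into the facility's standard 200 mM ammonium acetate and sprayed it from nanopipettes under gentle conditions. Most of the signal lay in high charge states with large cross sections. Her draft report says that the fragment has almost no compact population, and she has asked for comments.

The conclusion holds only for that buffer. Ammonium acetate evaporates during spraying, but beforehand it screens charges like other salts. At 200 mM it can weaken the attraction between the acidic and arginine-rich regions, opening the chain and shifting its ions to higher charge.

Imogen should repeat the measurement near 20 mM ammonium acetate with no NaCl. Ionic strength, I = ½Σcᵢzᵢ², sums each ion's concentration times its squared charge, and this change cuts it tenfold. Adding sodium to tighten the ions would probably backfire, because screening outweighs any compaction by adducts.

She should keep the emitter size and source settings unchanged. For each buffer, she should normalise every charge state's cross section distribution to unit area, weight it by its share of the intensity, and sum them, then compare compact fractions across replicates.

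This expectation rests on evidence from one protein, so she should also run a folded control of similar mass, which should not expand in the stronger buffer. Her report should describe relative populations and state the buffer.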